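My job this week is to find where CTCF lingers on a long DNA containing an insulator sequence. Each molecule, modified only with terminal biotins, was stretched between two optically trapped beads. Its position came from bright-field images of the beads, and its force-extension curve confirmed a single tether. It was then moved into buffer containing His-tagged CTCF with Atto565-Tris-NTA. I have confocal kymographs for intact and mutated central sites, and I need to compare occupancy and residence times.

These traces arise as the confocal spot repeatedly scans the tether, so a label that stays in one place draws a line through time. Could something other than the sequence hold it at the site I care about?

That worry applies when DNA is located through an attached fluorophore. Atto633 has been described, only qualitatively, as attracting Atto565-Tris-NTA, which would give false events right on the DNA. Since bleaching leaves material behind, the remedy there is to cleave off the labeled end after mapping.

Our tethers carry only biotin, and the beads supply their coordinates. With no mapping dye present, a new restriction site and a digest would accomplish nothing.

I will proceed normally. I will convert positions to base pairs using the tether ends, exclude the regions next to the beads, and track the events. I will compare central occupancy on intact and mutated DNA at matched tension and protein concentration. For residence times, I will account for bleaching of the protein label and for events cut short when recording stopped.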